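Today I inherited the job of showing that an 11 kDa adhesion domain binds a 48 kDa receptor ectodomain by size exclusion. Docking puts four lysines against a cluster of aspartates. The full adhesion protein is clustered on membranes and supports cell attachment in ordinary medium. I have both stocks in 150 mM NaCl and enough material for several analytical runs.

My usual compromise of 50 mM NaCl could screen this contact completely, and even 10 mM might undo it. Cell attachment may owe its strength to clustering.

I will dialyze both stocks into 5 mM NaCl with 20 mM HEPES, pH 7.2, check solubility, and keep that buffer throughout. If the resin swallows spare adhesion domain, so be it. What counts is both bands moving together, relative to their solo runs.

My starting salt is a lightly supported guess, so I will step upward afterward. I also want low-salt thermophoresis to show binding without any resin.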